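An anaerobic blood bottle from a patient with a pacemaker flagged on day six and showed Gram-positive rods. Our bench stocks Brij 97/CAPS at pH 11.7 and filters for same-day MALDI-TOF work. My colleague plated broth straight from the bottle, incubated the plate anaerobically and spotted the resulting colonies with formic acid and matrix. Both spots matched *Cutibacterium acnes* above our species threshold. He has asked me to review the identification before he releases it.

His approach is sound, and the result can go through ordinary sign-off.

Trouble with this species arises when broth is treated with the alkaline detergent and then filtered. The buffer is reported to lyse *C. acnes* in spite of its thick wall, leaving too little on the membrane to identify. *Neisseria meningitidis* often suffers similarly. Findings differ among laboratories, so anyone using that route should check each target species in seeded bottles.

Here, the colonies grew from broth plated straight from the bottle. The cells met neither buffer nor filter, so that loss cannot have occurred. There is no reason to delay the report for a recovery experiment.

The usual review is enough:

1. Match the bottle, plate and target positions to the patient's accession number.
2. Confirm that the instrument's calibration and routine controls passed.
3. Examine the plates for purity, and identify any second colony type separately.
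4. Confirm that the spots were prepared normally, with a thin smear of colony in duplicate, 0.5 µL of formic acid allowed to dry, and then 1 µL of matrix.
5. Verify that both spots meet the species threshold without a close competing match. His duplicates already agree and exceed the threshold.
6. Compare the name with the other observations. Gram-positive rods growing slowly in an anaerobic bottle fit *C. acnes*.
7. Release the identification with the time to positivity and the number of positive sets.

Whether the isolate represents skin contamination or a device infection is a separate question for the clinical team, who will weigh the other cultures and the patient's condition. Provided the routine checks pass, he should report *Cutibacterium acnes* as planned.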